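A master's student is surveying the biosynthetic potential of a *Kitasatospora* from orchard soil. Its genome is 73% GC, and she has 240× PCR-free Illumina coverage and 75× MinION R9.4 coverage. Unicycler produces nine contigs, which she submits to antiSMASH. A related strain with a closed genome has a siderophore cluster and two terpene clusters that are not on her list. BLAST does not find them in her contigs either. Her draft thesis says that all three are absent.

**Question 1. Why does her evidence fall short of that claim?**

Both searches examined the same assembly, and neither can find sequence that it omits. Unicycler starts with an Illumina graph, and nanopore reads mostly help it choose paths through that graph. At 73% GC, regions with few short reads can be left out, taking whole clusters with them. High average depth, PCR-free preparation and a low contig count do not exclude this. The relative may simply have the more complete assembly.

**Question 2. What should she do with the reads she already has?**

Above all, she should assemble the MinION reads by themselves, using Canu for example. Assembling subsets will show whether length and contiguity have levelled off, which may take about 70× at this GC content.

Next she should polish with Illumina reads in Pilon, because R9.4 indels can hide real clusters and create false calls. Stretches without uniquely mapped short reads stay uncorrected, so she should distrust frameshifts there.

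She should then align the assemblies, set aside contaminants and duplicated contig ends, and compute (long-read length − hybrid length) / hybrid length. Added sequence with ordinary nanopore depth but scant Illumina depth points to library bias. Results are mixed across labs, and some hybrids are nearly complete, so she needs this check on her own strain.

Finally, she should annotate both versions and pair their clusters by nucleotide alignment, as frameshifts obscure protein homology. She should flag split clusters and those at contig ends before totalling them.

**Question 3. When may she write "absent"?**

She must first map her raw long reads to the closed relative. A cluster covered throughout is present. She may write "absent" when the long-read assembly lacks it and no reads cover it specifically, ideally with reads linking its two flanks. Anything unsettled is "not detected in this assembly", with the method stated.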